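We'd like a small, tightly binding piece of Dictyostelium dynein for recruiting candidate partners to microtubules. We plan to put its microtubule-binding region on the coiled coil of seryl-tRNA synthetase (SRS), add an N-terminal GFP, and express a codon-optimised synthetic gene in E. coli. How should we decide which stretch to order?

Dictyostelium's AT-rich DNA would ordinarily be the worry, but recoding takes care of that. Give your attention to splicing two coiled coils together. The carrier forces an alignment on the passenger's helices, and if that alignment regulates activity, a slightly misplaced splice can turn the activity down.

Budding yeast dynein shows how little it takes. Extending Dyn1 3019–3309 to 3015–3309 changes it from the 85:82 register to weak, 89:82 behaviour. I suspect yours is equally sensitive, in which case you could overlook real partners.

Order the region that aligns with yeast 3097–3220, and attach it directly to SRS's own helices, without linkers. The yeast version binds roughly nine times more tightly than the weak fusion. For partners that need the stalk, copy 3019–3309 with its K3077C/A3250C disulfide and work without reductant. Order the 3015–3309 equivalent too, and compare microtubule binding curves before screening. Your chosen construct should have a clearly lower Kd; if it doesn't, revisit the junctions.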